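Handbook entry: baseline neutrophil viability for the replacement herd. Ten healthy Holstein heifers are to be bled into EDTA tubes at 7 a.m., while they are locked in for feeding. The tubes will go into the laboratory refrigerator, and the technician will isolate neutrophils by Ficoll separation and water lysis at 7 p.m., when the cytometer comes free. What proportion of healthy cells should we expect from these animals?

Expect a third or more of the cells to stain as apoptotic, which would reflect twelve hours of storage and give a false baseline. Viability after isolation stays near 90% for three hours at 4°C, but is about 80% by six.

1. Rebook the work so that isolation starts by 10 a.m., three hours after the first bleed. This matters most, and keeps the loss to a few percentage points.
2. Keep the EDTA tubes, because viability falls just as much in acid citrate dextrose.
3. Hold blood at a steady 4°C, off ice, since direct contact can clump cells.
4. Record each tube's delay and balance it across any groups, so that waiting does not pass for a group difference.
5. Stain with CH138A antibody, annexin V and propidium iodide. Exclude only debris and count CH138A-positive cells negative for both other stains as viable. Dye exclusion alone counts early apoptotic cells as alive.
6. Allow a later start only if paired tubes from a few heifers, processed immediately and after that delay, agree. Otherwise, isolate in the morning.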